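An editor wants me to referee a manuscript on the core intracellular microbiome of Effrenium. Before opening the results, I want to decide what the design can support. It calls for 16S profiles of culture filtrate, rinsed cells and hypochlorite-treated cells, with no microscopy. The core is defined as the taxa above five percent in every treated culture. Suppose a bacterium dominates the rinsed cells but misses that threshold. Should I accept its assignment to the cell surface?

I should not, and this will be my main comment. Cladocopium, in the same algal family, carries a chlamydial symbiont both within its cells and on their walls. That symbiont is abundant in rinsed-cell libraries, yet makes up a few percent at most after bleaching. The authors' definition would exclude a real endosymbiont. Perhaps most of its population is external, or perhaps bleach reaches into the host and damages its DNA disproportionately. Either way there are bacteria inside, and my request would be the same.

I can't assume that Effrenium has such a resident, and ordinary surface bacteria are depleted as well. The authors therefore need direct evidence of location for any abundant taxon they want to exclude.

I will ask them to fix rinsed cells that have never been bleached and perform fluorescence in situ hybridization with a probe specific to that taxon, alongside an antisense control. They should acquire confocal stacks of a few dozen positive cells and use orthogonal views to count signals in the interior and at the wall. Clear interior signal establishes that the taxon is at least partly intracellular, whatever the threshold says. Signal restricted to the wall supports surface attachment in those cells. Transmission electron microscopy would be welcome confirmation of an internal population.

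If imaging is out of reach, they can narrow the claim. They should print the rinsed and bleached percentages together and use the comparison of rinsed cells with filtrate as evidence of association. They should not present the quotient of the two percentages as an intracellular fraction, because each has its own denominator. Depleted taxa should remain possible endosymbionts, described as closely associated (inside or firmly attached) and of unresolved location.

If the manuscript assigns taxa to the surface on depletion alone, I will recommend major revision, requiring either the images or the narrower wording.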